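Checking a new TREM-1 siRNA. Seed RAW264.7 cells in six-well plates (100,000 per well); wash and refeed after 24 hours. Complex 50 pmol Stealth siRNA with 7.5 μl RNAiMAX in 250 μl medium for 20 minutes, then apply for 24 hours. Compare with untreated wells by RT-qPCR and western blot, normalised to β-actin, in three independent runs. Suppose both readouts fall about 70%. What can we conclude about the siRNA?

The obvious reading is that the siRNA works. Transcript and protein both fall by about 70% across three independent runs, as expected if the message is being degraded and the protein is turning over.

What could undo this is the comparison with untreated wells, which received neither lipid nor RNA. For that to change the answer, transfection itself would have to remove most of the cells' TREM-1 relative to β-actin. Macrophages can respond to lipid–RNA complexes, but innate activation generally raises TREM-1, so it would tend to hide a knockdown. Toxicity is also a poor explanation. Assuming about 2 ml per well, the dose is roughly 25 nM with an ordinary amount of RNAiMAX, and normalisation accounts for simple cell loss. A shift in the reference would require β-actin to rise more than threefold as both RNA and protein, which is implausible in this time. Direct silencing by a sequence designed against this transcript is much the likeliest cause.

A non-targeting siRNA will be needed when we move on to cytokines or other functional readouts, since transfection can alter those directly, and a second TREM-1 sequence would help tie any phenotype to the target.

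For this first check, the obvious reading holds. Transfection with the siRNA lowers TREM-1 mRNA and protein by about 70% relative to untreated RAW264.7 cells, which is good enough to take forward.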